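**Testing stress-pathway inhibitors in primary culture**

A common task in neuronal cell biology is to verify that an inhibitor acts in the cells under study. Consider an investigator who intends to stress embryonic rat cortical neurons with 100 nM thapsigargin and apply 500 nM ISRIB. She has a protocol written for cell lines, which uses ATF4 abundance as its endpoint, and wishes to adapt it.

The adapted protocol needs a measure of general translation, such as homopropargylglycine incorporation imaged in single neurons. With this treatment, cortical neurons regain part of their protein synthesis but retain nearly all their induced ATF4. ISRIB thus differs from a PERK inhibitor, which moves both outputs, and the cell-line endpoint can make it appear inert.

Experience differs across laboratories, so determine what your own cultures do. Measure both outputs in sister wells given vehicle, stressor, or stressor with ISRIB. When translation improves and ATF4 persists, base the verdict on translation.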